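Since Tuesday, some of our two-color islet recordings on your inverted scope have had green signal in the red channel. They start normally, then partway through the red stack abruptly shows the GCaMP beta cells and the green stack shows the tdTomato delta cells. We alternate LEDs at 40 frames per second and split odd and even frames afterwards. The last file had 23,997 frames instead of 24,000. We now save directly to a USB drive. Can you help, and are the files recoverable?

You're almost certainly dropping frames, probably because the USB drive can't keep up. Each single dropped frame swaps the odd/even assignment from then on. The files should be recoverable, apart from the missing frames themselves.

1. Copy the original interleaved files and work on the copies.
2. Draw an ROI on a bright tdTomato delta cell and plot its intensity for every frame. It should alternate high and low, so two highs or two lows in a row mark a drop. Expect up to three in your last file.
3. Insert a placeholder frame at each break, then split again. Treat the placeholders as missing data, and check that each stack shows the right cells throughout.
4. Check camera timestamps or frame counters if you have them. Two consecutive drops preserve the color order but shift the timing by 50 ms.
5. Screen every file since Tuesday, since a second drop restores the order and can hide a swapped stretch.

From now on, save to the internal SSD and copy to USB afterwards. Run a full ten-minute test and confirm that you get 24,000 frames. If drops persist, enlarge the acquisition buffer, crop or bin the image, and pause antivirus scans and syncing. It's also worth making the splitting script flag unexpected frame counts and assign channels by the camera's own frame counter.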